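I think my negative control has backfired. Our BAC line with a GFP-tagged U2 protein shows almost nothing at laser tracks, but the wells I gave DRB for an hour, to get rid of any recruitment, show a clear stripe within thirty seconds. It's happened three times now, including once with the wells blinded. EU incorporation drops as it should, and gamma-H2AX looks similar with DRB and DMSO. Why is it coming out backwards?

This looks real, and DRB just isn't a negative control for this protein. Most likely, at BAC expression levels nearly all of it is busy on nascent RNA, and blocking transcription frees it to bind damage sites, possibly through poly(ADP-ribose). That doesn't establish that it normally accumulates there.

- Add 1 to 10 µM olaparib during the DRB hour. If the stripe goes, you have PARP dependence and a better negative control.
- Compare nucleoplasmic FRAP with and without DRB. Faster recovery supports release.
- Remeasure absolute stripe gain with speckles masked. A mere contrast effect should leave it unchanged.
- Try 1 µM triptolide for an hour or two to check that it isn't peculiar to DRB.
- Try 100 nM spliceostatin A for an hour and, separately, transient overexpression. Both should reveal stripes if free protein is limiting.

If olaparib does nothing, use nuclear GFP alone as your negative.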